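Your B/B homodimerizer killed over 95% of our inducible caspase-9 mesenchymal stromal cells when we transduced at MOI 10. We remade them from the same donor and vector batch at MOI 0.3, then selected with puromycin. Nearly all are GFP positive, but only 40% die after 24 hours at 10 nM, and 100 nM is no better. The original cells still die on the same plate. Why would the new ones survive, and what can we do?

Most likely, the new cells make too little iCasp9. At MOI 0.3, most transduced cells carry one copy, whose expression depends on where it landed. That can be enough for puromycin resistance and visible GFP, yet too little to trigger apoptosis. Your original cells show that the dimerizer works, and 10 nM is already saturating.

Two other causes are worth considering:

- The iCasp9 promoter may be silenced, particularly if GFP and puromycin resistance use a separate one. The fix is a single 2A-linked transcript driven by EF1α.
- Selection and extra expansion may have left the cells senescent and resistant to apoptosis. If they are large, flat and slow growing, restart from an earlier passage.

The quickest test is flow cytometry on both lines after 24 hours with vehicle or 10 nM dimerizer. Include floating cells, stain with annexin V and a viability dye, and compare GFP intensity. Dim survivors point to low expression. If survivors are bright, blot for caspase-9, as the fusion may be missing despite GFP. It runs close to endogenous procaspase-9, so include untransduced cells or probe its tag. Plenty of fusion protein suggests downstream resistance, such as XIAP.

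For the next attempt, I would do the following:

- Sort the brightest 10 to 20% and retest after recovery. This is the fastest rescue if GFP and iCasp9 share a transcript.
- Otherwise, transduce early passage cells at MOIs of 2, 5 and 10, and take the lowest that kills over 95%. Measure copy number by ddPCR so you can match future batches.
- If you need single copies, use a stronger promoter or targeted insertion at AAVS1. More puromycin may enrich high expressers, but less reliably than sorting.

Before banking, wash out the dimerizer and culture treated wells for 10 to 14 days to check for regrowth. Repeat the kill test at the passage you will actually use, since expression can fade.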